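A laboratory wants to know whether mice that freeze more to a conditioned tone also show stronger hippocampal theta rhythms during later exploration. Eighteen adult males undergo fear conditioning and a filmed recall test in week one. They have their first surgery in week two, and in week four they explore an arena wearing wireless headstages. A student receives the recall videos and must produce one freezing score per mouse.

**1. What should the student do first?** She should tune a motion threshold to blind manual scores, verify it on fresh clips, and apply it unchanged to every mouse.

**2. When would that approach fail?** It can fail when mice support heavy headgear on the floor or wall, because observers and software alike then confuse resting with freezing.

**3. Does that concern these videos?** No. Recall was filmed before surgery, so the mice carried nothing. She can confirm that freezing rises from a low baseline and report the percentage of tone time spent frozen.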